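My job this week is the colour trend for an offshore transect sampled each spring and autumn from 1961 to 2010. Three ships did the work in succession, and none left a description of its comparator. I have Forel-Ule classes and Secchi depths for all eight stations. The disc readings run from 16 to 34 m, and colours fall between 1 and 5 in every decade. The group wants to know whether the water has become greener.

With undescribed comparators, I should think about whether part of the scale was missing. That matters when water is yellowish or brown enough to need the Ule classes, 12-21, but the crew has only Forel's 1-11. Readings then stall at 11, and a later full kit produces a spurious rise. In a muddy estuary I would look for high classes among each year's turbid samples and drop the periods that seemed capped.

Our shallowest Secchi depth is 16 m, however, and the colours never get near 11. Either kit would cover this water with room to spare. The absence of Ule classes is just what I should expect from a clear blue sea, so I am keeping all the years.

I'll carry on with the normal analysis. That means checking transcription and sampling coverage, plotting each station, and running a seasonal Kendall test with spring and autumn as the seasons. With only five classes I need the correction for ties. I'll show the class proportions by decade alongside the transparency record, so the group can see how large any shift is.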